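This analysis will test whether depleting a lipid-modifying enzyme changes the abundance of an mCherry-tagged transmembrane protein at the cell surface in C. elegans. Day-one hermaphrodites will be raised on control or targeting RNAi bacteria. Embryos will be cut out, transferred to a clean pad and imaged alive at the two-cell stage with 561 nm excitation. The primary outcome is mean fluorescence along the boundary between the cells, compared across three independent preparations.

Standard live imaging with background subtraction has a weakness in adult intestines, where autofluorescent granules can mask a reporter. Brief fixation in 95°C water addresses that problem for membrane-anchored tags, provided they are checked against live animals. Our isolated two-cell embryos have no intestine, and no maternal gut lies in the field, so we will image them live without heating. We will hold acquisition settings constant, subtract the corresponding boundary intensity of untagged embryos, and compare corrected means between treatments, with preparation included as a blocking factor.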